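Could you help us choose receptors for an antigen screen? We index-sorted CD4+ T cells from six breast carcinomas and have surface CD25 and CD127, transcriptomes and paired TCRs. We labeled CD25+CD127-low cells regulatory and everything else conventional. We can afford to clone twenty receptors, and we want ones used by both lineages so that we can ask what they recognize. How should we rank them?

Most people would rank clones by abundance under both labels, but that could select receptors confined to Treg-like cells. In breast tumors, CD25+CD127+ cells can resemble activated Tregs and account for much of the apparent sharing.

Separate those cells using your index data. Within each tumor, compare their FOXP3, CCR8, LAYN and CTLA4 expression with Tregs and CD25-negative cells, since the evidence for this pattern is limited. If they look regulatory, rank only clones present in both Tregs and transcriptionally conventional CD25-negative cells, using the lower of the two frequencies.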